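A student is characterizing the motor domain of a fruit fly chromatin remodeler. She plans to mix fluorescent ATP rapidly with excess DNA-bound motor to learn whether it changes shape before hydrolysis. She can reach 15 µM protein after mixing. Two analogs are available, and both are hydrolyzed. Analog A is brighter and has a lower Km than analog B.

**Question 1. What should she measure before choosing, and why?**

She needs the affinity of each labeled diphosphate for the motor-DNA complex, which brightness and Km cannot supply. A product that dissociates gives up its fluorescence enhancement. When cleavage and release quickly follow a slow shape change, that fall shares the change's rate and can reduce, abolish or reverse its signal. She should record binding at several diphosphate concentrations, fit kobs = kon[diphosphate] + koff, and calculate Kd = koff/kon. Displacement with unlabeled ADP checks the poorly defined intercept.

**Question 2. Suppose the diphosphate Kd were 10 µM for A and 1 µM for B. Which should she use, and how?**

She should use B, provided its triphosphate binds several times faster than the next step. Product occupancy, fD ≈ [E]/([E] + Kd), would be 60% for A and 94% for B. The slow amplitude is about fD × ΔFD − fT × ΔFT, where fT is initial triphosphate occupancy and the ΔF terms are the two complexes' enhancements over free nucleotide. Taking fT = 0.9, ΔFT = 1 and ΔFD = 1.5 gives zero for A and about 0.5 for B. Extra brightness cannot rescue a difference of zero.

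She should use 15 µM motor, saturating DNA and at most 3 µM analog, then check that diphosphate alone reaches the same endpoint. Had neither product been retained, she would need to model release, and an absent phase would not exclude a step.

**Question 3. If a slow rise appears, how can she place it before cleavage?**

She first times cleavage by quench-flow and phosphate release with a biosensor. Matching rates would fit either slow cleavage or a slow preceding change. She therefore tests ATPγS bearing label B, confirming negligible hydrolysis during the measurement. A remaining rise supports a preceding change. It should also occur with a single-isomer label and approach a limiting rate at high protein. That rate applies to this analog only.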